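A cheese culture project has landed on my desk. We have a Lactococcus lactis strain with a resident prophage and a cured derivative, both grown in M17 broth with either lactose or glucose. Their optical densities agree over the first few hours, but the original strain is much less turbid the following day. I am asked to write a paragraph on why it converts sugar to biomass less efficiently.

I cannot call this inefficiency until I know what happened overnight. E. coli K-12 carrying the O104:H4 outbreak Stx2a phage or a close relative can grow normally in plain LB, then crash in early stationary phase to around 10-30% of its parent's final OD, apparently by spontaneous induction. That figure has a narrow basis and predicts nothing for Lactococcus. Even lysogens of another Stx2a phage, 933W, can release no detectable phage uninduced. Still, I can test for the same ambiguity.

I will log 24-hour curves on both sugars and calculate the loss from the peak, 1 − final/peak. For each medium, I will compare exponential starter with final whole culture by qPCR, taking ΔCt as phage Ct minus chromosomal Ct. The copy ratio rises by a factor of 2^(−ΔΔCt), where ΔΔCt is final minus starter.

Falling OD with a large rise would support induction, and viable counts would check for death. A low, steady plateau without that rise would support the metabolic explanation. The paragraph waits on that distinction.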